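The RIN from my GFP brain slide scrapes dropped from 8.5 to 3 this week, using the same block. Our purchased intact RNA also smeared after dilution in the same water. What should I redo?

Your water is the likeliest source of RNase, since the purchased RNA never touched the tissue. To confirm, incubate control RNA in the old water and in newly opened nuclease-free water for 30 minutes at 37 °C, then run both beside untouched stock.

- If only the old water causes smearing, discard it and remake everything containing it, including ethanol dilutions, stains and DNase.
- If both do, replace tubes and tips and clean the pipettes.
- If the stock also smears, try a fresh aliquot with fresh running reagents and clean electrodes.

Then extract one fresh section scraped straight into lysis buffer. If the RIN returns to about 8, redo this week's samples from new sections. The block is probably fine, but if only tissue RNA stays poor, check whether it thawed.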